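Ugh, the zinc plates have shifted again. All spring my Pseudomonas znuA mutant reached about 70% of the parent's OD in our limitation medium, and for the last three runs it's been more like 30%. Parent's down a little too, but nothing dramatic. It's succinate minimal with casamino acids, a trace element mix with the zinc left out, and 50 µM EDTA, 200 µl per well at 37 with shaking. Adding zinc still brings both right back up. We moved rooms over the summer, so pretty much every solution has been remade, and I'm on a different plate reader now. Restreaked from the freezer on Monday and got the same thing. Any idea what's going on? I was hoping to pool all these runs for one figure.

Most likely your remade medium has less contaminating zinc. With none added, the mutant lives on whatever comes from the water, casamino acids and glassware, so a new water system or lot can shift it a long way. The zinc rescue and slight drop in the parent both fit. Next I'd suspect a stronger EDTA stock, for example from weighing free acid using the disodium salt's formula weight. The reader comes third, through different shaking, evaporation or OD response.

Run both strains at 0, 12.5, 25, 50 and 100 µM EDTA, swapping in water from the old room, any spring casamino acids and freshly calculated EDTA one at a time. Whichever swap brings back 70% is your likely culprit. If none does, grow duplicate plates in two readers. Should the old ingredients be gone, just pick the EDTA dose that gives a clear gap with a healthy parent, then make enough of every stock for the whole figure and store it in plastic.

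I wouldn't pool the runs into one mean, since they represent different degrees of limitation. Either show each run's mutant-to-parent ratio marked by batch, with batch included in the analysis, or use the three new runs with their zinc rescue and report spring separately. Both sets support the same conclusion, so you may already have your figure.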